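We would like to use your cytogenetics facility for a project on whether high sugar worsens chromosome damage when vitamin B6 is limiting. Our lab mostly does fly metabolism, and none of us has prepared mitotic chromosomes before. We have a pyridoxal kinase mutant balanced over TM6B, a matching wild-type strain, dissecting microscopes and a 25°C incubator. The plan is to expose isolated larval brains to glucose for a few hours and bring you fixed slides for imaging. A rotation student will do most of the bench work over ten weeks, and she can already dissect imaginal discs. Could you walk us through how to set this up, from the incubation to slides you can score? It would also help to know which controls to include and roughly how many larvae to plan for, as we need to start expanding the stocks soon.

I'd compare mutant and wild type, each with and without glucose. Pick non-Tubby third instar larvae for homozygotes, checking that your TM6B carries Tb. Dissect in 0.7% NaCl and incubate brains for four hours at 25°C in saline with 10% fetal bovine serum, with or without 1% glucose. Add 10 µM colchicine (toxic, so wear gloves) for the last 90 minutes.

Glucose can make this mutant's spindles resist colchicine, so give every group 1.7 mM tyrosine (0.31 mg/mL) from the start to improve arrest. Dissolve it in warm saline and cool before adding serum. The fix is partial, so watch for anaphases.

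Swell in 0.5% sodium citrate for 8 to 10 minutes, fix for about 20 seconds in fresh methanol, acetic acid and water (11:11:2), and soften in 45% acetic acid for two minutes. Squash straight down under a siliconized coverslip, freeze on dry ice, flick off the coverslip, dehydrate in absolute ethanol and air dry. Mount with DAPI, one brain per coded slide.

Add a mutant group with glucose plus 1 mM pyridoxal phosphate as a rescue, equimolar sorbitol as an osmotic control, and glucose-treated mutants without tyrosine to confirm it leaves breakage unchanged. Aim for 50 to 100 metaphases from each of nine brains per group, across three days. Allowing for losses, plan on 75 mutant and 30 wild-type larvae, plus 40 for practice. At most a third of larvae will be homozygous, so start four to six bottles and flip them every few days.

Give the student two weeks to practise, and bring us her first slides before starting the experiment.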